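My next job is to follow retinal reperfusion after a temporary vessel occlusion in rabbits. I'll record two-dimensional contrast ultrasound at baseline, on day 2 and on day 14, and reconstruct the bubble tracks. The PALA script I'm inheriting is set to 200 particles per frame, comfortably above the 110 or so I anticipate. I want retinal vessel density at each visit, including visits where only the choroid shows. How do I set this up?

Before I call any retina unperfused, I must reprocess that same recording with only the detection cap removed. PALA at 200 per frame can wipe out the rabbit's retinal vessels even when the cap exceeds the expected count. Injury can really lower density too, so a blank layer alone can't tell me which I have.

I'll save the raw frames, starting at baseline, and log detections per frame in both runs. Then I'll compare the retinal band with the avascular vitreous. If coherent vessels emerge above that background, the cap hid them. Perhaps clutter and noise take the slots, or perhaps there are more real bubbles than I think, but the check works either way. If the band stays empty, I'll go through filters, imaging plane and sensitivity before accepting a loss of perfusion.

I can't simply measure the uncapped image, because PALA then produces too many false localizations. For numbers I need the pipeline that gives distinct retinal and choroidal vessels with low background, so I'll acquire at 15.625 MHz and 1,000 frames per second.

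I'll register by phase correlation, run singular value decomposition filtering with an adaptive cutoff over 800 frames, and add the 50 Hz high-pass. Next I'll subtract the standard deviation of vitreous intensity from the whole dataset and split the signal by flow direction. I'll localize with a 3 × 3 pixel Gaussian kernel, link by Kuhn-Munkres assignment, and discard tracks shorter than 10 consecutive frames.

It's tempting to add just the vitreous subtraction to my inherited script. But the localizer and clutter cutoff differ too, and the gain belongs to the package. I'll copy it whole, use it unchanged at all three visits, and report each eye's retinal vessel area fraction relative to its own baseline.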